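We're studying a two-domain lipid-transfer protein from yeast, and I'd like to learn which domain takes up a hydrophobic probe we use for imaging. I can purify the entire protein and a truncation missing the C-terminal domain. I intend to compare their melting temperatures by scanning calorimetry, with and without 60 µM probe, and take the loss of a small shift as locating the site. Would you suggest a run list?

Run each protein three times under each of four conditions: solvent alone, probe, a known lipid ligand, and 60 µM CHAPS. Keep buffer and solvent constant, and express shifts relative to the same protein in solvent alone.

I include CHAPS because, in human Hsp70, this detergent imitates a compound's small stabilization, right down to its disappearance after truncation. Whether your protein does that is unknown, but the control is cheap. Detergents can also lower melting temperatures, as several do by roughly 10°C for the lipid-binding protein CD1d. Experience differs from lab to lab, so see which way yours moves, and how far.

If CHAPS tracks the probe, the melts haven't located anything. If it has no effect or an opposing one, keep the C-terminal domain as your working guess.

Then, in both cases, measure binding to each construct by isothermal titration calorimetry, subtracting dilution heats and using the lipid as a positive control. Assign the domain if binding saturates and depends on it. If saturation is out of reach, leave the site open and pursue a structure.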